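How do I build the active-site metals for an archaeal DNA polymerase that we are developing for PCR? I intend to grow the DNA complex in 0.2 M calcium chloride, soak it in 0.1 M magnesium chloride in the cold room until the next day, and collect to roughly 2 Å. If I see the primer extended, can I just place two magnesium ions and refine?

Extension shows that chemistry occurred, but does not identify the ions present at freezing. In human polymerase lambda, calcium from crystallization can remain the majority ion at site A after a day of cold magnesium soaking, even with product present and site B fully magnesium. This is known only from occupancy refinement in one crystal form, so for your enzyme it is a risk, and a few refinement runs will check it.

Build site B, then make three copies of the model, with magnesium, sodium or a calcium/magnesium mixture at A. Let the mixture's occupancies refine and restrain metal-oxygen distances loosely. Compare those distances, the B-factors and the difference maps. Keep Friedel mates separate so that you can calculate an anomalous map. If sulfur or phosphorus peaks are invisible, a missing calcium peak means little, and you may need a longer wavelength.

Accept magnesium at about 2.1 Å with no excess density. At about 2.4 Å without excess density, let the anomalous map decide between sodium and partial calcium. If long bonds come with excess density or an anomalous peak, build calcium and refine its occupancy.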